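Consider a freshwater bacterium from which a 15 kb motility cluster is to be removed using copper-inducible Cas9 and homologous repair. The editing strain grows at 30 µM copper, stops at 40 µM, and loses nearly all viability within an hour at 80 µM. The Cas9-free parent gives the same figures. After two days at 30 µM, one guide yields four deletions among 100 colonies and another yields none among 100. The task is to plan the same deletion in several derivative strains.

Before fixing an induction schedule, establish what limits the dose. When Cas9 expression arrests growth far below the concentration that the parent tolerates, prolonged mild induction can conceal usable guides. A much higher dose for one generation, followed by plating without inducer, is then worth trying.

Here the parent and the editing strain respond identically, so copper itself sets the limit. Even a short exposure to twice the arresting concentration kills most cells, and there is no room for a stronger pulse. The conventional schedule is appropriate.

Use the successful guide and induce each derivative for two days at 30 µM. Plate without copper, and confirm candidates by sequencing a PCR product made with primers outside the homology arms. For a deletion frequency p, about 3/p colonies give a 95% chance of at least one success. At 4%, this means 75 colonies, although an estimate based on four positives is rough and 150 provides a useful margin. The second guide can be set aside, with its frequency reported as below about 3% under this induction.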